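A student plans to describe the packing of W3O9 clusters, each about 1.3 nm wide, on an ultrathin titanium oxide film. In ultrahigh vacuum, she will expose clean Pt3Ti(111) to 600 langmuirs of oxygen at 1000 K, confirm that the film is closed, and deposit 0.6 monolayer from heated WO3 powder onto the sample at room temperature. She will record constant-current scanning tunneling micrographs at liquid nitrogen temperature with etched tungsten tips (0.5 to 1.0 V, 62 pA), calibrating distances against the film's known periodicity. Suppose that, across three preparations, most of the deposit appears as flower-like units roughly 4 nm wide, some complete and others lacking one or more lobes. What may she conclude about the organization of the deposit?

Let's start with what we assume when we read an STM image as a map of objects. The method grew up on flat, conducting crystals, and it relies on a path for the current, features that stay put, and a tip apex sharper than what it images. Our oxide is thin enough to tunnel through to the alloy, and cooling and a gentle 62 pA help keep the clusters still. WO3 vapor is also dominated by W3O9, so we know the likely building block. Apparent height will mix electronic structure with geometry, but we mainly need lateral distances, which we have calibrated.

Sharpness deserves a closer look, because a tip that picks up a cluster can draw every isolated adsorbate as a multi-lobed object. To turn 1.3 nm clusters into 4 nm flowers, though, we would need several apexes spread over nearly 3 nm, all tunneling about equally. That tip would stamp the same pattern on every similar cluster, and would tend to ghost the steps and defects too. We instead have complete flowers alongside flowers missing different numbers of lobes. Tip changes could vary the pattern, but they would show as breaks between scan lines, and we would need much the same elaborate apex in three preparations. That is very unlikely.

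Now we check the sizes. If we draw six touching 1.3 nm discs in a ring, the outer diameter is about 3.9 nm. A flower is therefore far too large for one cluster and about right for a small assembly, with missing lobes naturally read as missing clusters.

She may conclude that, at this coverage on the closed film, most of the deposit organizes into recurring assemblies about 4 nm wide, some incomplete, with each lobe most plausibly one W3O9 cluster. She can report lobe counts, spacings and alignment with the film, although the images alone do not establish the bonding between clusters.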